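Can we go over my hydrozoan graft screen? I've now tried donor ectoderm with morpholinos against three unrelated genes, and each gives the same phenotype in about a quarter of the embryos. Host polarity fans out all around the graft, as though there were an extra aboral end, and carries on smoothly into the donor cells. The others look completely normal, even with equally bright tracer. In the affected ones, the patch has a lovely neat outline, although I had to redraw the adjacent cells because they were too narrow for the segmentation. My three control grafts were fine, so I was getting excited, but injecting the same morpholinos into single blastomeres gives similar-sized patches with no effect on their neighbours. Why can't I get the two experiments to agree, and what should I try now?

The likeliest explanation is incomplete graft integration. A neat outline ringed by narrow cells suggests a protruding rosette, which can act as an aboral pole by itself, probably through strain or altered adhesion. That would explain three unrelated genes giving one phenotype, and its absence without surgery. Three normal controls don't exclude it, since at a frequency of one in four you'd get that about 42% of the time.

The other candidate is donor origin. A piece carrying aboral identity, or inserted with the wrong orientation, might reorganise its neighbours regardless of morpholino, and polarity running smoothly into the donor suggests those cells can still polarise and communicate.

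First, reslice all your stacks into side views, since flat projections hide protrusions. Blind to polarity, flag grafts that protrude, form rosettes or have smooth borders ringed by elongated cells. I'd expect your fans there. Check them in the raw images several rows out too, because narrow, redrawn cells can bias centroid-based angles.

Then do about twenty control morpholino grafts interleaved with knockdowns, using well-fitted lateral pieces, matching size and recording donor region, orientation and host site. Stain with phalloidin and image uncompressed. Judge gene function only from flush, unflagged grafts, but count flagged ones per treatment, since a knockdown could impair integration.

If controls fan too, move the screen to blastomere injections, with a known polarity gene such as Strabismus as a positive control. Expect reversal on that patch's aboral side, with normal oral and lateral neighbours. Score patches well away from the oral Wnt3 source, which can mask reversal, and check that in your negative injections too. I wouldn't count these three as hits unless fans persist around well-integrated grafts and are absent from matched controls.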